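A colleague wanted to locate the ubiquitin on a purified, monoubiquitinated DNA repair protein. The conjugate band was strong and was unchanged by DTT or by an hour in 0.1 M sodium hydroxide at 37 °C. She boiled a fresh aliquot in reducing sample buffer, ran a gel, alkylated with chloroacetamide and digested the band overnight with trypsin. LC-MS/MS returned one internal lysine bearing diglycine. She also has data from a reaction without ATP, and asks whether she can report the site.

Inspect the fragment spectrum first, because the claim rests on whether it places the added mass on that lysine. Her sample preparation was appropriate.

Handling becomes a concern when ubiquitin is joined to cysteine by a thioester, or to serine or threonine by an oxyester. DTT cleaves thioesters, and heat or a long, mildly alkaline digestion can remove ester-linked ubiquitin. Abundant conjugates of either kind can still be identified if thiols are omitted, but a scarce site may go missing. Such cases justify charged E2 standards, room-temperature denaturation and perhaps a short acidic digest.

Her band, however, withstood both DTT and sodium hydroxide, which between them would have cleaved those linkages. That indicates an amide bond, which tolerates boiling and overnight trypsin. She can finish with the ordinary checks.

1. Confirm that fragment ions bracket the lysine, and that those containing it carry an extra 114.0429 Da. If the peptide includes the protein's amino terminus, make sure the fragments exclude attachment there.
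2. Check the precursor against m/z = (M + 114.0429 + 1.00728z)/z, where M is the unmodified peptide mass and z is the charge. Look at charges of three and four as well as two, since the remnant adds an amine.
3. Confirm that the peptide's ends fit trypsin cleavage. An internal modified lysine is expected, because the modification blocks cutting there.
4. Extract the same precursor from the reaction without ATP and verify that it is absent at that retention time. Using chloroacetamide has already reduced the risk of the double adduct that makes iodoacetamide troublesome.
5. Report the residue with its annotated spectrum, mass error and control trace, without converting signal strength into occupancy.

If these checks pass, she can report the lysine from the data in hand. There is no reason to repeat the preparation under gentler conditions.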